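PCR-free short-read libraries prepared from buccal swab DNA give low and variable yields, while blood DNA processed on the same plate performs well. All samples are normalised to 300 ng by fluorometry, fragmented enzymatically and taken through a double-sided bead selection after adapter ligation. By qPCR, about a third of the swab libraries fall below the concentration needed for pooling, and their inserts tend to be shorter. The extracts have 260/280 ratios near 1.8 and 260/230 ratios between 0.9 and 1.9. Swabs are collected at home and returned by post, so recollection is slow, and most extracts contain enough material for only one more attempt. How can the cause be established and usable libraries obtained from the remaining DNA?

The likeliest cause is DNA degradation in the post. Fluorometry counts degraded DNA, which then over-fragments and is lost in size selection, explaining both low yields and short inserts. Carryover of salts or lysis reagents comes second, as it can impair ligation, although inhibited fragmentation would give longer inserts.

Before using more extract, run 1 µl from several failed swabs, successful swabs and bloods on a genomic TapeStation assay. Compare library yield with integrity, 260/230 and transit time. Failures with smeared DNA indicate degradation, whereas intact DNA with low 260/230 suggests contaminants.

For degraded samples, shorten fragmentation and replace the double-sided selection with a single cleanup at about 0.8×, repeating it if adapter dimers remain. Use more input where available. For contaminated samples, first clean with 1.8× beads and elute in 10 mM Tris without EDTA, then requantify. Pilot this on swab extracts with material to spare, trying half and three-quarters of the usual fragmentation time alongside a blood control.

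Keep the existing libraries, since near misses may be usable if pooled at greater volume and concentrated. If a repeat still falls short, amplify part with four or five PCR cycles and flag it for analysis. Request replacements for the most degraded samples now, using a kit with stabilising buffer.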